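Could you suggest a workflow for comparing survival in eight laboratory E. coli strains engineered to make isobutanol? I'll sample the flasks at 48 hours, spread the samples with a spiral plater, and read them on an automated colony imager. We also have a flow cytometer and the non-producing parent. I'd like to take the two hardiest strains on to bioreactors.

Most people would image the plates the next morning and throw them away. That is sound only if nearly all the colonies are visible by then. Among E. coli making fatty acids, there are reports of strains that keep adding colonies for about five days on plates shifted to room temperature after the first night, while a close relative stops at two. Isobutanol is a different product, so use your first run to find out how long your strains need.

1. Plate replicate dilutions of all eight strains and the parent on LB without antibiotics. Aim for well-separated colonies, so that early ones leave room for any that follow. Include a plate of sterile diluent to reveal contamination.

2. Run the same samples through the cytometer and record events per mL, correcting for dilution.

3. Incubate for one night at 37°C. Put an orientation mark on each dish and image it, so that you know where the first colonies are.

4. Keep the plates at room temperature, loosely bagged so the agar stays moist. Image them again on days two and five with the same settings. This step matters most, because no imager can count a colony that has yet to appear.

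5. Compare each plate with its earlier images. If the totals hardly move for every strain, you can use overnight imaging for these strains and conditions. If any total grows, keep incubating until it holds steady, even beyond day five.

6. Divide final colony-forming units per mL by events per mL, so that a denser culture doesn't pass for a hardier one.

Don't substitute a membrane stain to save time. In the fatty acid producers, cells that look intact with SYTOX Green can outnumber colony formers by as much as roughly twentyfold. Don't drop a strain for being slow, either, since slow fatty acid producers include both better and equally poor survivors.

Send the two strains with the highest final fractions to the bioreactors.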